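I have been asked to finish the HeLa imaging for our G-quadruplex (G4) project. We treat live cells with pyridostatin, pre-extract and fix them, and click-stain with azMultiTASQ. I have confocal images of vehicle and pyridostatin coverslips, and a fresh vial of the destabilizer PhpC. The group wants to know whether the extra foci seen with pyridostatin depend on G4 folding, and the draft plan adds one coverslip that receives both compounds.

What would I compare that coverslip with? Pyridostatin alone seems natural, but under this staining protocol PhpC itself can raise counts, by about half in the nucleus and four- to fivefold in the cytoplasm. Nobody knows why. Doubly treated cells could have as many foci as pyridostatin-treated cells even if most of the ligand's effect were gone. Above all, I need a PhpC-only coverslip, so that I can measure each rise from its own starting point.

That makes four conditions: vehicle (V), ligand (L), PhpC (P) and both (PL). I will give 20 µM PhpC for an hour, then add pyridostatin for four more. PhpC binds weakly, so it needs the head start and the lowest subtoxic ligand dose that reliably raises counts. I will try 2 µM first.

After pre-extraction and fixation, I will apply 20 µM probe for an hour and click on the dye. I will count nucleus and cytoplasm separately, leave out nucleoli and hold thresholds constant within each experiment. If untreated cytoplasm is too faint to segment, I will draw outlines by hand.

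From each independent experiment's mean counts, I will calculate R = (PL/P)/(L/V), then test log R against zero across experiments. Suppression requires L/V clearly above one and R below one. Merely finding no significant difference between PL and P will not do.

A bigger denominator shrinks a ratio by itself, so I must also report P/V, confirm that PL − P is less than L − V, and check that crowded foci have not capped the count.

The evidence for this suppression is thin and noisy, so I will repeat all four conditions with γH2AX, whose baseline PhpC is not expected to move. That may take around 10 µM pyridostatin. If we ever change probes, I will remeasure the PhpC baseline, since it can fall with other stains.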